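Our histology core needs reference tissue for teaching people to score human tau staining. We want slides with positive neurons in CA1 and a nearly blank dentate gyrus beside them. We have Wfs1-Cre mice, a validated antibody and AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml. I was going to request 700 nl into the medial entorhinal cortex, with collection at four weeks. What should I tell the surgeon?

Specify DV −3.3 mm, at AP −4.85 and ML +3.45 mm from bregma. The mouse line alone will not give you a blank dentate. Just 0.4 mm deeper, at −3.7 mm, expect tau in the dentate and fainter CA1 labeling, which would spoil your intended contrast.

This guidance rests on little evidence, so have the surgeon try both depths with a Cre-dependent reporter first. Then map each tau injection's center and lower edge before viewing the hippocampus. Bank ventral placements separately, and verify both subfields in dorsal brains before distributing slides.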